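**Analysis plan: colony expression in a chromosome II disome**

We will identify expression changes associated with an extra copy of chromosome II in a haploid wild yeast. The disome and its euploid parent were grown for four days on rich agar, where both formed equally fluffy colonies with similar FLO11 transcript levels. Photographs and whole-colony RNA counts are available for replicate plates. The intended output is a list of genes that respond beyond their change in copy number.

Colony RNA counts reflect both genotype and any accompanying change in structure. When a variant turns smooth, separating these requires a smooth control that retains FLO11 expression, since flo11Δ brings a broad response of its own. This disome remains as fluffy as its parent, so there is no loss of structure to account for. We will compare the two strains directly, exclude chromosome II from normalization, and subtract one from its genes' log2 fold changes. We will test the adjusted changes against zero and control the false discovery rate as usual.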